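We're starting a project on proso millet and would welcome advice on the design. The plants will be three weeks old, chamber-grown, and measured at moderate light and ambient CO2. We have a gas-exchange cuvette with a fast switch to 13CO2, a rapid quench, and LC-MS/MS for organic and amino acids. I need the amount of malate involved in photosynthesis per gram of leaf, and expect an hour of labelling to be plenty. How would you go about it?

Put most of your effort into the first 20 seconds. The customary calculation, 100 minus the percentage of malate left unlabelled at a late plateau, may not even be available, because malate in several C4 grasses doesn't level off within an hour. In maize, where it does, the plateau includes slowly labelling malate and can give at least double the early figure. An early fit against aspartate needs no plateau and is usable in young grasses grown like yours.

1. Bring leaves to steady photosynthesis, note net assimilation, and switch gases. Quench replicates at 0, 5, 10 and 20 s, then at 1, 2, 5, 30 and 60 min.

2. Quantify malate and aspartate from the unlabelled form, m0, through m4. Make sure aspartate m0 declines in one phase to below 10–20% by two minutes.

3. Add together the 0–5 s slopes of the malate and aspartate m1 amounts. The sum should at least equal net assimilation. This tests only the labelling.

4. Graph malate m0 (%) as y against aspartate m0 (%) as x, one point per sample, and fit y = a + bx using nothing later than 20 s.

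5. Multiply total malate per gram, T, by (100 − a)/100. That is your active amount. Grasses range from roughly a tenth to half of the total, so don't borrow a fraction or conversion factor from maize.

6. Deduct T × a/100 from the m0 amount, leave m1–m4 alone, and recalculate the percentages. Corrected m0 should near zero by two minutes, and m1 should peak around 75–90%. The correction partly produces that pattern, so it isn't proof.

7. If malate does level off, calculate the plateau estimate too, and put confidence intervals on both. Findings vary from lab to lab, and where the two agree, the plateau figure is fine.

The fit presumes that active malate labels as rapidly as aspartate, and it isn't established as the more accurate method. Publish its value with that assumption stated, alongside any higher plateau value as an upper bound.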